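A medical wipe used to collect salmon mucus gives back the antibody IgM but loses some of the immune protein C5. Gauze does the reverse, probably because each fabric binds different proteins. My note from this reading: collecting materials can selectively withhold what I came to measure.

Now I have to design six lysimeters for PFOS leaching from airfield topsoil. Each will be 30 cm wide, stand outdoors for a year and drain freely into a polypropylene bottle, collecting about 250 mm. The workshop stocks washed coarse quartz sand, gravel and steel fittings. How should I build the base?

Whatever supports the soil touches every drop, and so could withhold a trace solute. Sand would be my wipe and PFOS my C5, making leaching look too slow. Here, however, the retention is at air-water interfaces in the drained pores, so a flooded recovery test would miss it.

Each centimetre of drained sand can postpone PFOS by roughly 65 mm of drainage, give or take severalfold. Allowing a tenth of my total, 25 mm, rules out even one centimetre. I'll put the soil on fine stainless mesh over a perforated plate. That design is unproven, so I'll compare PFOS and bromide breakthrough under slow, unsaturated flow. If a little gravel proves essential, I'll extract it afterwards with its pore water.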